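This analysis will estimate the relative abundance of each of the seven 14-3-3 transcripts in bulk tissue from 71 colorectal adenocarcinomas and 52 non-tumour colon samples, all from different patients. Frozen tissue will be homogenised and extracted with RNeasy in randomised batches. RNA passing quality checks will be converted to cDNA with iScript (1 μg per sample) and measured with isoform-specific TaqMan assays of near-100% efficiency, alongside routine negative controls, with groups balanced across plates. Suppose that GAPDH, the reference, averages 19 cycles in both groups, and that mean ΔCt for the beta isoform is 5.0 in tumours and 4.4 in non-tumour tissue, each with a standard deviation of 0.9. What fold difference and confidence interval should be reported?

Let's first see whether anything saturates. One microgram is at the top of the usual range for a standard iScript reaction, but it is within specification and equal across samples. GAPDH at 19 cycles puts beta at about 24.0 and 23.4, comfortably above the sampling noise of scarce templates, and thresholds are crossed before reagents run short.

We might also worry that tumours upregulate GAPDH. To explain the whole difference, it would need to rise about 1.5-fold, appearing 0.6 cycles earlier. With equal RNA input, we see 19 cycles in both groups, so that doesn't hold up.

Now we set signal beside noise. The ΔΔCt is 5.0 − 4.4 = 0.6 cycles. The groups are independent, so its standard error is 0.9 × √(1/71 + 1/52), or 0.164. Multiplying by a t value of 1.98 gives a 95% interval of 0.275 to 0.925 cycles, and we convert each value by raising 2 to its negative.

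We should report GAPDH-normalised beta transcript abundance in tumours as 0.66 times that in non-tumour colon, with a 95% confidence interval of 0.53 to 0.83. That is about 34% lower in bulk tissue, or 1.52-fold lower with an interval of 1.21 to 1.90.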